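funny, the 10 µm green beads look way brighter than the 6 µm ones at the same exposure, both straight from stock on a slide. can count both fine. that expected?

Yes, that's expected. These beads are usually dyed throughout, so total brightness scales roughly with volume, and a 10 µm bead has about 4.6 times the volume of a 6 µm one. Dye loading also varies between products, so your ratio may differ. Since you can count both, carry on. If you later measure size or intensity, set the exposure so the 10 µm beads don't saturate.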